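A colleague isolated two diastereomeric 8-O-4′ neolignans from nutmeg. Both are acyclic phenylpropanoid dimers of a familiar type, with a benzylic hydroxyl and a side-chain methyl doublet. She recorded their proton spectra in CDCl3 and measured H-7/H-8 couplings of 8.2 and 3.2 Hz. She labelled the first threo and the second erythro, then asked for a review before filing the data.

Her labels are right. The coupling rule breaks down for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where both isomers give roughly 6 Hz and must be compared by their carbon shifts. She measured ordinary neolignans in chloroform, which is the setting the rule was made for. Her larger coupling lies within the threo range of 7–9 Hz, and her smaller one lies within the erythro range of 3–4 Hz. She can file both as relative configurations, quoting the couplings and the solvent.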